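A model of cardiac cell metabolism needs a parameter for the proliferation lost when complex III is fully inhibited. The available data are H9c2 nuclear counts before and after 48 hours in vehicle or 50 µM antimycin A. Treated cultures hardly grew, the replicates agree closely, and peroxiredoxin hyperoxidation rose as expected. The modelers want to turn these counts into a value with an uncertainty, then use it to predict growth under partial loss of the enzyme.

A population that doubles D times grows by a factor of 2^D, so D = log2(final count/initial count). Define the deficit as L = D(vehicle) − D(treated).

The cells receive a fermentation-derived mixture, which may do more than inhibit its target. For a lot i that fully blocks respiration, write L(i) = C + X(i) + error. Here C is the effect of inhibition, and X(i) is whatever else that lot contributes.

Repeating one lot shrinks the error but converges on C + X(i). Saturating the target fixes C without limiting X(i). Hyperoxidation cannot separate the terms, because it can be similar with and without arrest. In H9c2 cells at this dose, X(i) can account for nearly the whole deficit. Estimating C therefore requires varying i.

1. Keep the original material and assemble about three recorded lots from at least two suppliers.
2. Run every lot and vehicle within each independent experiment, over a dose range, leaving room for full growth. Confirm sustained inhibition by oxygen consumption.
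3. Fix the serum batch, which can also affect L, and afterward repeat in another.
4. Calculate each L(i) from nuclei, since cell enlargement can disguise losses in MTT. Add EdU and Annexin V/7-AAD to distinguish reduced division from death.
5. Compare ATF4, CHOP and HO-1 on a shared blot. Excess induction hints at a large X(i), but no threshold is validated.

If the deficits agree at blocking doses, ideally matching myxothiazol, use their shared value and its uncertainty for C. If any lot allows near-control growth under a continuous block, C is small in these conditions, and the model should not encode arrest. Report discordant values individually, since their average still contains X.

Little is known about the frequency or chemical cause of such differences. Check the lower doses for agreement too before predicting partial inhibition.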